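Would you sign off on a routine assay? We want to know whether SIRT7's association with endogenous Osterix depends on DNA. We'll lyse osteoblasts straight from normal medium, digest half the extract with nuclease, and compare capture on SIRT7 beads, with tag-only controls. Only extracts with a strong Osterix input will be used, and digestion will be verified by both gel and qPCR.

Incomplete digestion would be the standard objection, but you are verifying it in two ways. My concern is that you need a solid baseline from an enzyme binding its presumed substrate, and nothing stops the cells from using up that substrate first. What remains after a reaction often binds the enzyme weakly, although it blots just as well.

Osterix from untreated osteoblasts is captured poorly by SIRT7, probably because resident sirtuins have already deacylated it. You would be comparing two faint bands, and a chance dip could pass for DNA dependence.

Add one step before you start. Expose the living osteoblasts to 10 mM nicotinamide for 24 hours so that acylated Osterix accumulates, which inhibitor in the lysis buffer cannot achieve. Process vehicle-treated dishes in parallel, bind overnight at 4°C with no added NAD⁺, and read every lane against its own input. When the pretreated extract gives a band clearly above the tag-only control, split that extract for your nuclease comparison.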